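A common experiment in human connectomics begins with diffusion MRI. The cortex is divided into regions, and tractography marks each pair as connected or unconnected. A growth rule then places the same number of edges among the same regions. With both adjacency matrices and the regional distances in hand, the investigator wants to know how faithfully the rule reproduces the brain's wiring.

Begin with geometry. Nearby regions connect often, so the ends of a short edge tend to share neighbors, and each shared neighbor closes a triangle. The ends of a long edge share fewer.

A node with degree k and t triangles has clustering C = 2t/[k(k − 1)]. Replacing a short edge with an absent one of similar length should therefore disturb clustering more than replacing a long one.

The customary score, max(KS), takes the largest gap between cumulative distributions of degree, clustering, betweenness and edge length. It inherits clustering's sensitivity to short edges. Moving long edges does more to relocate hubs, but distributions do not record which region holds which value.

A low score thus chiefly supports local structure, and distant wiring needs its own measure. Calculate recovery = shared edges/empirical edges below 30 mm, from 30 to 90 mm, and above 90 mm. Add each band's fraction of false generated edges and the rank correlation of nodal degrees.

The asymmetry has limited evidence behind it, so gauge its size by rewiring your own matrix from each end of the length range.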